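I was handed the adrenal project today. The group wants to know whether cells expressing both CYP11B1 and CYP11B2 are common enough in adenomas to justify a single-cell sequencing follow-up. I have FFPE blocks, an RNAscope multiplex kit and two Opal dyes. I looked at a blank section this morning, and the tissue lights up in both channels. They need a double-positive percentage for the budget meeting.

Losing either signal erases a double-positive cell, and that could cancel the follow-up. I need to bleach this glow. My instinct is to do it first, but bleaching unhybridized tissue degrades the staining. The assembled trees cope well enough, so my order is probes, AMP1–3, bleach, thorough rinses, and only then HRP and dyes.

I'll mix 4.5% H2O2 with 24 mM NaOH in PBS just before use and allow 30 minutes on the white lightbox. I can't assume zero loss, so I'll compare POLR2A counts on treated and untreated neighbors before reporting a percentage.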